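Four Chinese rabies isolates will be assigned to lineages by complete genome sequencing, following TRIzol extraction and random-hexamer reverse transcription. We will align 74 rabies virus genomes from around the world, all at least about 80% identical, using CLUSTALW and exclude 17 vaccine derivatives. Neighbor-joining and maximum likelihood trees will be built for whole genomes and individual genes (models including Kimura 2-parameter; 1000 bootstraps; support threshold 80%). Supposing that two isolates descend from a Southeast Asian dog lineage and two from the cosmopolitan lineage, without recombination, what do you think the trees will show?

Let's start with how much signal we have. A rabies genome is about 12,000 nucleotides long, and our most distant pairs differ at about 20% of sites. Such genomes align readily with CLUSTALW, apart from short noncoding stretches, and the major lineages differ at many hundreds of positions or more. Without recombination, every gene shares one history.

Could repeated substitutions have erased that history? If we apply a simple correction to 20% observed difference, we get roughly 0.23 substitutions per site. Changes concentrate at third codon positions, so the fastest sites will have been hit repeatedly, and Kimura 2-parameter without rate variation will underestimate the deepest branches. But to misplace our isolates, saturation would have to overwhelm the many slower sites as well, and each isolate will be considerably closer to its own lineage than that 20% maximum. It could matter for dating old splits, but is very unlikely to change these assignments.

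We might also ask whether single genes carry enough information. N, G and L should have plenty. The shorter P and M genes may leave some nodes below 80%, particularly among close relatives, but that is lost resolution and should not produce strongly supported conflicting assignments. Removing vaccine derivatives costs us little, since field isolates still represent the cosmopolitan lineage.

So we expect two isolates to nest among the Southeast Asian dog viruses and two within the cosmopolitan clade. Neighbor-joining and maximum likelihood should agree, with whole-genome support for those groups well above 80% and probably near 100%. Individual gene trees should give the same assignments, with somewhat lower support and minor changes in branching order.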